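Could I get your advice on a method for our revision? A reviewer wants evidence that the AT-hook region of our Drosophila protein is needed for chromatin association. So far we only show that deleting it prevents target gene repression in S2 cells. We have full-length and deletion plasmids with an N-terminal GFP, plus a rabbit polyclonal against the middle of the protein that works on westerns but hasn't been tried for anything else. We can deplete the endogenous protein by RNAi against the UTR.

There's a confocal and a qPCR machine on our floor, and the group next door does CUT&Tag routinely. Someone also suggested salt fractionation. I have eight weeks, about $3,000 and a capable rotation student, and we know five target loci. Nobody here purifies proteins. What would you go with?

I'd use CUT&Tag with an anti-GFP antibody, backed by salt fractionation. CUT&Tag tests binding at the genes you claim are repressed, and your neighbours' experience makes eight weeks realistic. Your polyclonal is untested here and would also detect residual endogenous protein.

Start cloning both constructs with C-terminal GFP now. A tag can obstruct a secondary DNA contact that only matters once the AT-hook is gone, making the region look required.

Treat cells with UTR dsRNA for about four days, checking that the plasmids lack the targeted sequence. Compare full-length, deletion and GFP alone in three biological replicates of about 100,000 cells, with an H3K27me3 positive control. First confirm similar expression by western and nuclear localisation by confocal, because AT-hook deletions can disrupt nuclear import. If yours does, add an NLS to both constructs.

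Pilot full-length against GFP alone by week three, screening libraries by qPCR at your five targets and two accessible non-targets, since Tn5 favours open chromatin. Then sequence around five million read pairs per sample, which should fit your budget on a shared run. If the high-salt washes strip your protein, try light fixation (0.1% formaldehyde, two minutes) or switch to GFP ChIP-qPCR.

Meanwhile, have the student extract nuclei sequentially with 80, 150, 300 and 600 mM NaCl, blotting for GFP and H3. Earlier elution of the deletion with GFP at either end shows weaker bulk association and may satisfy the reviewer by itself. If the two pairs disagree, fractionate untagged versions after RNAi and blot with your polyclonal.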